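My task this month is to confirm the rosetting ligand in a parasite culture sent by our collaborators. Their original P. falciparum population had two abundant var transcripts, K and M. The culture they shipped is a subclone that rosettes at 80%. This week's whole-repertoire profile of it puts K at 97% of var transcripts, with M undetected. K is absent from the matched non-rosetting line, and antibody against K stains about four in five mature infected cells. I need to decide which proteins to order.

I would need parallel candidates if these rosetting cells had several abundant transcripts, since a well-stained variant could then be accompanying the real adhesin. However, this subclone rosettes strongly with K at 97% and no detectable M. That leaves one candidate, so I'll order K's NTS-DBLα and confirm it normally. I'll measure its binding to uninfected erythrocytes against known positive and negative domains, then compare rosette disruption by anti-K IgG with an irrelevant IgG. If both results support the staining, I'll report K as the ligand.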